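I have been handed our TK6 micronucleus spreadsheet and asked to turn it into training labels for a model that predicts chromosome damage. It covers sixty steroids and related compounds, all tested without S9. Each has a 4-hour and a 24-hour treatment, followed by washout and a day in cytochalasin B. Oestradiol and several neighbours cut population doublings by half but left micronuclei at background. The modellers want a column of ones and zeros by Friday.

I cannot give those growth-slowing compounds zeros yet, or the model may learn our schedule's blind spot. One day of oestradiol can look clean despite adequate toxicity, and recovery adds no exposure. I will mark them unresolved and request 48 hours of treatment, washout, then 23 hours in cytochalasin B, alongside both shorter arms. Each needs matched controls and a top concentration near 50% relative population doubling. Only three valid negatives earn a zero. Beyond oestradiol this is precautionary, so I will check which labels actually change.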